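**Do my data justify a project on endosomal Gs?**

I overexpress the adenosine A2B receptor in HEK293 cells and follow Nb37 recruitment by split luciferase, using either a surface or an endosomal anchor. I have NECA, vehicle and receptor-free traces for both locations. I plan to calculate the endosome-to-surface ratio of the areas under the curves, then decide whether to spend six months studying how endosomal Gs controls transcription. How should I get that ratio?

**Best answer:** Repeat the measurement with Gq/11 blocked before you commit. Despite its reputation as a Gs sensor, Nb37 also responds to Gq/11 activation. For A2B, that accounts for a brief early component at the surface and most of the endosomal response. Since the share differs by location, it will not cancel in your ratio. Your controls miss it because it requires both receptor and agonist.

1. About 24 hours after transfection, wash and lift the cells for each anchor, then spin at 500 × g for 3 minutes.
2. Resuspend in 20 mM HEPES (pH 7.4), 135 mM NaCl, 5 mM KCl, 0.4 mM MgCl₂ and 1.8 mM CaCl₂, plus 5 µM coelenterazine-h.
3. **Treat half with 1 µM YM-254890** and half with matched 0.1% DMSO.
4. Load white plates at 100 µL per well and hold at 37°C for **30 minutes. Do not wash out the drug.**
5. Record every 30 seconds for 5 minutes. Add NECA or vehicle within each pretreatment and continue for 30 minutes.
6. Using each well's mean baseline, L₀, calculate ΔLum = mean(L/L₀, NECA) − mean(L/L₀, vehicle) for each pretreatment.
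7. Take the YM-254890 curve as Gs, and DMSO minus YM-254890 as the Gq/11 estimate. Inspect the whole curves, then form your ratio from the inhibited areas alone.

Base your decision on whether the remaining endosomal response is reproducibly above vehicle. The ratio is only an index, as different anchors can report with different efficiencies.

To verify the block, use a p63RhoGEF recruitment sensor. The drug should also do nothing in Gαq/Gα11 double knockouts and remove any response left in Gαs/Gαolf double knockouts. A cAMP rise cannot tell you what recruited Nb37.

Support for this approach is limited to two overexpressed receptors at high agonist doses, and crosstalk could make the subtraction inexact.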